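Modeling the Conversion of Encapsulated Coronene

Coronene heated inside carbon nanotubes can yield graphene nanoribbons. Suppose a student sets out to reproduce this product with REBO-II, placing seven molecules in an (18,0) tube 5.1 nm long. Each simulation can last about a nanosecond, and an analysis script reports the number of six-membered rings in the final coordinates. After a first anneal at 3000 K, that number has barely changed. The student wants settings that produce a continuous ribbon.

A rushed calculation may report a cage as a ribbon. Because bound hydrogen blocks fusion, it is natural to weaken C–H bonds drastically and accept the run with the most hexagons. Yet hydrogen also terminates the edges that keep a ribbon open and flat. Without it, carbon tends to close into cages or incipient tubes, which contain hexagons too. Heating beyond 3000 K is no remedy, as it destabilizes the host.

The isolated C–H bond should instead be brought from 4.53 eV into the narrow range of 3.7–4.0 eV.

1. Increase the attractive C–H exponent β from 1.4344 to 1.54 Å⁻¹, giving about 3.8 eV. Alter no other parameter, and retain detached hydrogen so that it can bind again.

2. Verify any substitute modification from the minimum of the C–H curve V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr). The well shrinks disproportionately, so a 20% cut in B leaves only about 3.2 eV.

3. Use a flexible, periodic tube with about 33 guest carbons per nanometer, as here. Couple wall and guest carbons by a Lennard-Jones potential with ε = 0.00284 eV and σ = 3.4 Å.

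4. Integrate NVT dynamics in 0.1 fs steps with 0.01 ps damping. Heat at 100 K/ps, remain at 3000 K for 1 ns, and minimize.

5. Repeat at every 0.01 from β = 1.50 to 1.57, since a coarser grid can miss the window. Select for many hexagons together with low nonplanarity, the mean distance of guest atoms from their best-fit plane.

6. Examine the structure. Expect a ribbon to have nonplanarity around 0.6–0.8 Å and about three bound hydrogens per ten guest carbons. Persistent hydrogen-rich fragments call for larger β, and curled, bare edges for smaller β.

When fusion fails, a hydrogen-free control is informative: if its rings fuse, the obstacle is C–H chemistry.

These settings rest on small systems, so try several packings and rescan whenever diameter, loading, temperature or duration changes. The procedure omits catalysts and is fitted to a known outcome. It cannot establish true rates, pathways or which product is favored.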